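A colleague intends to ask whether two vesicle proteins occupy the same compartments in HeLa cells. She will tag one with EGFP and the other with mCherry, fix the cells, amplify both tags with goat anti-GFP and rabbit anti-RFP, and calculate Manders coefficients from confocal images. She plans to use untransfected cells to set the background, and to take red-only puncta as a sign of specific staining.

Neither safeguard tests whether EGFP alone produces red staining. In cortical cultures, one goat anti-EGFP and rabbit anti-RFP combination makes EGFP-only cells double-positive while dsRed cells stay red-only. Were her stain to do likewise, it would inflate colocalization. She should express each fusion alone, apply the full antibody set and image at her usual settings. Red vesicles in the EGFP-only cells call for a different combination, tested the same way. She should calculate coefficients only after those vesicles show no red and the mCherry-only cells stain cleanly.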